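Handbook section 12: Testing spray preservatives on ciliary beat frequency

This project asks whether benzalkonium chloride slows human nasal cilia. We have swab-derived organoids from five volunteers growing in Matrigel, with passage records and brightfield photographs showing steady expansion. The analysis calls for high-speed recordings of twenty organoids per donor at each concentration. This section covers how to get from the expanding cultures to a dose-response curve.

1. Expand for about ten days after passage, then photograph the cultures (day 0). Unlike lung organoids, most nasal organoids remain solid. Differentiated directly, they may leave little beating to record, probably because inward-facing cilia lack space.
2. Open the lumens with four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, refreshed on day 2. Omit all growth factors and inhibitors, including DAPT. Your supply of measurable organoids depends most on this step.
3. On day 4, confirm that lumens are larger and more common. Start differentiation in complete PneumaCult-ALI (supplements, heparin and hydrocortisone) with 10 µM DAPT, feeding every other day.
4. On days 10–14, score the beating fraction of all organoids at about 400×, because handpicked examples conceal failure. Verify cilia by acetylated tubulin staining.
5. Dose and record on one fixed early day, since mature cultures last roughly two weeks. Pretreat vehicle controls identically, because the pretreatment's effect on beat frequency is unknown.

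Support for step 2 is qualitative and results differ between laboratories, so check it against directly switched wells first.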